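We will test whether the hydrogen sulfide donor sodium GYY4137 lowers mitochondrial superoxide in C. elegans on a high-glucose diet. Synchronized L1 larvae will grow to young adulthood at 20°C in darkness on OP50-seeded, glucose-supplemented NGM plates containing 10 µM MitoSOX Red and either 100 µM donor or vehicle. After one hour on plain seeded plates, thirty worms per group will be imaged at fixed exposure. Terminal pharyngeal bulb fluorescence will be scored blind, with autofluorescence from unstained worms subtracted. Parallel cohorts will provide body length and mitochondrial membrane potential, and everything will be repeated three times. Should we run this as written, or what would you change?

Bulb fluorescence depends on how much probe arrives, what fraction is oxidized, and how much product stays. The probe first spends about three days in agar with live bacteria, glucose and, in one arm, a sulfide donor. Darkness prevents photo-oxidation but not autoxidation or bacterial turnover. The donor could alter either, so the groups may encounter different amounts of intact and already fluorescent dye.

Entry is then largely by feeding. Sulfide can affect both worm behavior and the lawn, and reduced intake would dim the bulb exactly as the hypothesis predicts. Body length would reveal substantial food restriction or developmental delay, but could miss a modest loading difference. Subsequent accumulation in mitochondria depends on membrane potential, which the parallel cohort reasonably addresses.

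Inside the worm, superoxide produces the 2-hydroxyethidium derivative, while other oxidation routes produce the ethidium derivative. Ordinary red imaging combines the two and never counts unreacted probe. Less loading, less nonspecific oxidation and less superoxide therefore look alike, and three repeats would reproduce any such bias.

The hour on plain plates removes gut dye. Some tissue signal may also be lost, but the interval is matched and the oxidized products tend to remain bound to nucleic acids. Autofluorescence subtraction, fixed exposure and blinding adequately cover the imaging. The unresolved quantity is thus specific product relative to probe delivered, which requires chemical separation. Extraction sacrifices localization, but the images retain it.

Change the staining and readout, because unequal dye delivery is a credible, though unproven, risk. Grow worms without MitoSOX, wash them, and stain both groups briefly in one donor-free, bacteria-free preparation before clearing and imaging. In pooled worms from each repeat, measure 2-hydroxy-mito-ethidium relative to total recovered probe by LC-MS, and claim lower superoxide only if that ratio falls. Keep the remaining design.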